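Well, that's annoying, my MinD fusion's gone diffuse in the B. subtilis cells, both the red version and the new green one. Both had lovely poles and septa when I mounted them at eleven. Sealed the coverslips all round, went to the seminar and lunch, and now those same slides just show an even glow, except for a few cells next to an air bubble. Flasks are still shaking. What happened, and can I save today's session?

Your cells almost certainly ran out of oxygen under the sealed coverslips, and yes, you can save the session. MinD needs the membrane potential to bind the membrane properly, and that collapses quickly when B. subtilis is starved of oxygen. The cells beside the bubble still have air, which is the giveaway.

- Check the flasks now. If they have grown past exponential phase, dilute to an OD600 of about 0.05 to 0.1 in warm medium and allow two or three doublings, roughly 60 to 90 minutes in rich medium at 37 °C.
- Mount about 1 µl on a fresh 1 to 1.5 percent agarose pad made in low-fluorescence medium with a carbon source. Leave it unsealed, and avoid polylysine, which can also disturb the potential.
- Make one slide at a time and image within five to ten minutes.
- For longer imaging, cut the pad into a narrow strip inside a Gene Frame, leaving air on both sides, and work near its edge. An agarose slab over cells in a humidified glass-bottomed dish also works.

For a quick confirmation, lift an old coverslip to let air in, and the pattern may return within minutes. Take your actual data from fresh slides, though, since those cells have been stressed for hours.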